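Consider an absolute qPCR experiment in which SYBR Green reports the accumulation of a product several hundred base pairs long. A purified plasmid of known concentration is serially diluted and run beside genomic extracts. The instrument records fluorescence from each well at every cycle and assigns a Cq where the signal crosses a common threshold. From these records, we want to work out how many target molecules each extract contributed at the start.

The usual approach equates equal Cq with equal starting copies, which fails if standards and samples amplify differently.

With fractional efficiency E, baseline-corrected fluorescence after c cycles is F = kN(1 + E)^c, where N is starting copies and k is signal per molecule. For a sample and standard crossing together at Cq,

estimated N / true N = [(1 + E_sample)/(1 + E_standard)]^Cq.

A per-cycle ratio of just 1.05 thus compounds to over threefold in 25 cycles. Long amplicons invite this error because wells with little total DNA, typically standards, can amplify less efficiently. Their dilution curve can still look acceptable.

Taking logarithms gives the check: log10 F = log10(kN) + c × log10(1 + E). Estimate each well's baseline from unsubtracted data, fit four to six exponential cycles, and obtain E = 10^slope − 1.

To bring the ratio toward one, add about 0.05 ng/µL non-target DNA to the master mix shared by all wells. This remedy is empirical, with limited evidence and an unproven mechanism, so confirm that the individual efficiencies converge in your mix.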